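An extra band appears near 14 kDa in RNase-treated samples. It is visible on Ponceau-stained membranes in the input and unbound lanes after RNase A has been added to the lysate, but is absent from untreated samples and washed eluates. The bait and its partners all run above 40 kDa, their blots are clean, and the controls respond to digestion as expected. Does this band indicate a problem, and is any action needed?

No, this is not a problem. The band is almost certainly the added RNase A, which is 13.7 kDa and readily visible with Ponceau at commonly used amounts. It appears in the treated input and unbound fractions, and its absence from the eluates is what you expect after washing.

No change is needed, since your proteins run well above it and the digestion controls work. Label it in any figure showing the stain, and exclude that region if you normalize to total protein. If anyone wants confirmation, run the equivalent amount of RNase A alone in a spare lane.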